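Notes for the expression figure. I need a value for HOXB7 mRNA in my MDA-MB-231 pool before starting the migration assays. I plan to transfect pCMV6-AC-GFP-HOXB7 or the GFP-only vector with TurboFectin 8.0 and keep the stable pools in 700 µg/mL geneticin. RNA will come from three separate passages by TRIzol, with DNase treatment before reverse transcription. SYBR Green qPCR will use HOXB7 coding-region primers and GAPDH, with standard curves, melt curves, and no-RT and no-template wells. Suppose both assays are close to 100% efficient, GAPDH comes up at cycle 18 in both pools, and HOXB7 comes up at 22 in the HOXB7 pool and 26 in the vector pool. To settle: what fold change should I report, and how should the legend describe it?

ΔCt is 22 − 18 = 4 in the HOXB7 pool and 26 − 18 = 8 in the vector pool. ΔΔCt is therefore −4, and with doubling each cycle the ratio is 2⁴ = 16.

Could transfection, GFP or geneticin have shifted endogenous HOXB7? Both pools receive all three, so any such effect should be shared. The vector pool is also the comparator for the migration assays, making it the right baseline even if it differs slightly from parental cells.

Coding-region primers detect endogenous and construct transcripts together, so the value represents total HOXB7 mRNA. I will calculate ΔΔCt for each passage and take the spread on that scale before converting.

Report about 16-fold, with this legend: “Total HOXB7 mRNA in the stable HOXB7-GFP MDA-MB-231 pool, measured by SYBR Green RT-qPCR, normalised to GAPDH and expressed relative to the geneticin-selected GFP-only pool (2^−ΔΔCt). Points represent three separate passages of each pool, with the geometric mean shown. Expression was approximately 16-fold that of the vector control.”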